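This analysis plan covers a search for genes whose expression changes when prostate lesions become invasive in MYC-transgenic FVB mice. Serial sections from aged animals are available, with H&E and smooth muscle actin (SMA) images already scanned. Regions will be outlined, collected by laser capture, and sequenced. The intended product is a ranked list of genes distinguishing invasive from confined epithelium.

The customary way to outline invasive regions is to select unsheathed glands with severe atypia, but here that would contaminate the invasive group and blur expression differences. Pre-invasive cribriform lesions frequently have almost no SMA although basal cells remain.

Every candidate will therefore be checked for keratin 5 or p63 on flanking sections, with benign glands serving as positive controls. The carcinoma group will contain only glands that infiltrate stroma or fat and lack basal staining entirely at both levels. Lumen-bridging lesions with residual basal cells and no stromal entry will be collected as cribriform prostatic intraepithelial neoplasia (PIN), regardless of SMA.

Small nests entering stroma through SMA gaps will form a separate apparent microinvasion group, annotated for basal cells. They arise from cribriform lesions, which will be their comparator. Nucleolar prominence will not govern selection, because these nests are less atypical than PIN.

Error rates for these descriptive criteria are unknown. We will annotate pilot slides with and without basal stains to estimate mislabeling, then lock the assignment rules before capture.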